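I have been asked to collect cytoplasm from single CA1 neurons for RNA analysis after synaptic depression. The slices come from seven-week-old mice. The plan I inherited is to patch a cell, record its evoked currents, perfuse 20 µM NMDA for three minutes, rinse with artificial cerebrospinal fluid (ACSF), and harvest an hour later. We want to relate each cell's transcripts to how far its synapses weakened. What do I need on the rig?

In young adult slices, even this brief dose can leave some neurons irreversibly depolarized after rinsing, probably because NMDA lingers. Harvesting only survivors could skew my sample toward resistant cells.

So I need a primed line delivering 100 µM of the antagonist APV for five minutes, arriving just as NMDA delivery ends, before I resume ACSF. That timing still permits depression. My ACSF will contain 1.3 mM Mg²⁺ and 1 mM ascorbate throughout. The separate benefits of these measures are unmeasured, so I will first count failures to repolarize in pilot cells.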